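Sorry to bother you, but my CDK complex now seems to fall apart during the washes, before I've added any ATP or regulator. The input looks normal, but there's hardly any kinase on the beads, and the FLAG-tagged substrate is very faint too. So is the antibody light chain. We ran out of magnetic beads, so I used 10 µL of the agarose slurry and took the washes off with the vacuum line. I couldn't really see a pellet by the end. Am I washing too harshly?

You're probably aspirating the beads. The light chain comes from the resin, so its loss alongside substrate and kinase points to missing beads rather than harsh washes. Your 10 µL of slurry gives only about 5 µL of pellet.

1. Use 30 to 40 µL of well-mixed slurry, dispensed with a cut tip.
2. Spin at 1,000 × g for a minute after each wash, keeping your buffer unchanged.
3. Pipette washes off by hand, leaving about 50 µL, and remove the last drop before elution with a gel-loading tip. Mini spin columns also prevent losses.

All three bands should return together. If only the substrate and light chain recover, then try shorter washes with less salt or detergent.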